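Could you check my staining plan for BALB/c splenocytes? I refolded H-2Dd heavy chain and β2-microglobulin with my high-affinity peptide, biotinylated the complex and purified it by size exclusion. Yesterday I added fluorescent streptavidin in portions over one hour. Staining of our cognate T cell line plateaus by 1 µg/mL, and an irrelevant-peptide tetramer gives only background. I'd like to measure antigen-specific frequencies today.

Rejecting this batch because it involves H-2Dd and a one-hour incubation would waste a good reagent. An hour is too short when peptide must displace TAPBPR from empty H-2Dd, because chaperone stays bound through washing and weakens staining. That route needs overnight loading and a gel check.

Your molecules folded around their peptide without TAPBPR, and your hour was only for streptavidin assembly. Go ahead today at 1 µg/mL. Gate on live, single CD8 T cells, set the threshold with your irrelevant-peptide control, and report the positive fraction.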